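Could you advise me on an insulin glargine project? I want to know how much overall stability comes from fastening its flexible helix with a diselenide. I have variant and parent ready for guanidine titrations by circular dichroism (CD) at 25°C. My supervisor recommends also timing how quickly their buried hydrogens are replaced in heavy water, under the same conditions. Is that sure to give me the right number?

It will test whether your CD result predicts core protection, so yes, do it. It cannot guarantee the right global number, because the two methods have not been compared for accuracy here.

With CD alone, you would greatly overpredict the added protection. The two-state fit for this variant implies that core exchange slows around fivefold, but the most protected amide slows by less than a factor of 1.5.

Begin by choosing one buffer, pH and temperature for all four measurements, with as little dimer as possible. This matters most, since otherwise you are comparing conditions as well as methods. A starting point for exchange is 60 μM protein in D2O with 10 mM deuterated acetic acid, at pH 3.0 and 25°C, although glargine is mostly dimeric there. If dimers and broad lines obscure the amides, move to 10% deuterated acetic acid at pH 2.1 and match the CD conditions to it. That weakens dimers and sharpens peaks, but it can hide local protection differences.

Record serial TOCSY spectra and fit the decays of the slowest amides for their rates, k. Calculate the exchange gain as RT ln[k(parent)/k(variant)], using RT = 0.592 kcal/mol. Obtain the CD gain by subtracting the parent's fitted unfolding free energy from the variant's.

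If these agree within error, retain the CD value. If exchange gives far less, describe neither as global. That outcome does not tell you which is misleading.

Should you need one number, extend exchange into guanidine until unfolding just begins. Watch for dimers and verify that rates reflect opening equilibria, the EX2 regime. Prefer CD if the protection ratio climbs toward its prediction, and prefer exchange only if the ratio stays around one even then. Until you have resolved any gap, put both estimates in your paper.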